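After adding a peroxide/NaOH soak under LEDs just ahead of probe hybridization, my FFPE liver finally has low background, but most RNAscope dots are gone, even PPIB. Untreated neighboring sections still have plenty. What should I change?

Move the soak to after AMP3 and before the first HRP reagent. Your untreated neighbors point squarely at that step, which probably degrades RNA before the probes can bind. After AMP3, the assembled probes and amplifiers tolerate it well enough to give countable dots, and there is no dye yet to damage. Extra amplification will not rescue those slides, so start with fresh sections.

1. Return to the standard pretreatment, including the kit's own 10 minute peroxide block, which is compatible with the assay.
2. After AMP3 and its washes, rinse in PBS. Lay the slides in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS on a white lightbox for 30 minutes. Rinse thoroughly in sterile deionized water, then wash buffer, since leftover bleach could impair HRP.
3. Move weak targets out of green, where liver is brightest, and into Opal 620 or 690 as your filters allow. Start at 1:1500 and try 1:750 if dots are dim.
4. If lipofuscin persists, quench after the final HRP blocker. Try TrueBlack diluted to 1x in 70% ethanol for 30 seconds, rinse in detergent-free PBS and use an aqueous mountant. It can dim the dots and add some far-red background, so test it first.

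Later bleaching may still cost some signal, so compare bleached and untreated neighbors with PPIB and dapB at identical exposures. If dots per cell fall, shorten the bleach or try the LEDs alone in cold, RNase-free PBS, which takes hours, and recheck PPIB. Imaging an unused channel helps too, because lipofuscin appears in several channels and true dots in only one.

If the background still wins, switch to chromogenic RNAscope Red, which is easier than DAB to distinguish from brown liver pigment.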